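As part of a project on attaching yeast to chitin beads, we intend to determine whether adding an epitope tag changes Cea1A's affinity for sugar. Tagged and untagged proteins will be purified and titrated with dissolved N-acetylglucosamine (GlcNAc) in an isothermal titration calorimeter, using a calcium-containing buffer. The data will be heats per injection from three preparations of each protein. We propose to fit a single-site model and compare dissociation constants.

The ligand in these titrations is free GlcNAc in solution, which purified Cea1A binds directly, with a dissociation constant near 10 µM.

Pretreatment matters when baker's yeast displaying Cea1A are briefly mixed with New England Biolabs chitin beads. Those cells fail to adhere specifically unless the beads have been partially digested with chitinase. Our calorimeter will contain neither cells nor beads, and the sugar is already fully accessible. The standard analysis therefore applies, with no enzyme step.

1. We will dialyze both proteins against the same calcium-containing buffer and dissolve the GlcNAc in the final dialysate, to minimize heats from buffer mismatch.
2. We will measure protein concentration by absorbance at 280 nm and load about 100 µM into the cell, with 1.5 mM GlcNAc in the syringe. This puts the protein at roughly ten times the expected dissociation constant.
3. Each run will use nineteen 2 µL injections into a cell of about 200 µL at 25 °C, spaced so that the signal returns to baseline. A small preliminary injection will be excluded from analysis.
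4. We will integrate the peaks and subtract the dilution heats obtained by injecting GlcNAc into buffer.
5. Each titration will be fitted separately to the single-site model, yielding the dissociation constant (Kd), binding enthalpy and stoichiometry.
6. We will compare the proteins on a logarithmic scale, treating each preparation as one replicate. The effect of the tag will be expressed as fold change = exp(mean ln Kd of tagged protein − mean ln Kd of untagged protein), with a 95% confidence interval.

A fold change above one will indicate weaker binding by the tagged protein, and the interval will show how large a change the data allow. We will run the titrations as proposed and report that ratio as the tag's effect on affinity for soluble GlcNAc.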